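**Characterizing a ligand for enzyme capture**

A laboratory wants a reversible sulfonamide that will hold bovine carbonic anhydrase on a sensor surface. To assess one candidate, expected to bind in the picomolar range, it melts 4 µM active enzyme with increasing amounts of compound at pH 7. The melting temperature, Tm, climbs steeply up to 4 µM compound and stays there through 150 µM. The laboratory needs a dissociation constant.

Equilibrium predicts a continuing rise, so fitting this plateau understates affinity. Slow dissociation is the suspected cause. Force the ligand-depletion model through the ligand-free Tm and the first saturated point, leaving higher doses unfitted.

This remedy has little validation, so repeat at pH 5, where binding weakens, using that condition's unfolding parameters. Convert both estimates to intrinsic constants:

Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Here pKs and pKz are the sulfonamide and zinc-bound water pKa values. Agreement within about twofold supports the estimate.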